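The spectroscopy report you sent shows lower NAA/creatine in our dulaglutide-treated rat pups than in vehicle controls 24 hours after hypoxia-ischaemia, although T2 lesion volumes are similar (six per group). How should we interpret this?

Treat it as a possible sign of worse injury, but six per group is too few to conclude harm. NAA at 24 hours reflects mitochondrial dysfunction as well as neuronal loss and can recover, whereas T2 largely shows oedema, so the two can disagree.

First check that voxel placement, linewidth, fit quality and temperature were comparable. Then reference each metabolite to water, allowing for oedema, since higher creatine also lowers the ratio. Raised lactate would support worse energy failure, while a similar contralateral drop would suggest a systemic effect. Compare weights and any glucose readings, as dulaglutide can reduce feeding. Some GLP-1 agonists make injured pups hypoglycaemic, which worsens injury, though this is uncertain for dulaglutide in rats.

If the difference holds, rescan at seven days and follow with NeuN or MAP2 histology. Next time, add dulaglutide-treated shams and measure glucose before dosing and at 0.5, 2 and 24 hours. If it falls, retest a lower dose with oral glucose.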